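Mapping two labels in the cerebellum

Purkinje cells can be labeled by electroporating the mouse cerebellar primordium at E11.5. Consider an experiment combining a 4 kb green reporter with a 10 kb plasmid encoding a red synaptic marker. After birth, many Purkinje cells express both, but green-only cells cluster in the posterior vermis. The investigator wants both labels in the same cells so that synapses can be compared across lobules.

Most people would first add more red plasmid to make up for its lower copy number. Equal molarity is sensible, here 1 µg/µL green and 2.5 µg/µL red, but it does not make large DNA move faster. Tissue appears to act as a sieve, allowing small, supercoiled plasmids to reach cells farther from the ventricle.

To predict the consequence, identify the cells nearest the ventricle and follow their migration. In neocortex, they produce later-born, superficial neurons, so the large plasmid is biased upward, opposite to the dilution prediction. Purkinje cells form a monolayer and separate by territory instead. Cells with only the faster plasmid concentrate in the posterior vermis, whose progenitor zone is thicker.

The remedy is to lengthen the green plasmid to about 10 kb. Confirm similar supercoiling on an uncut gel, keep stocks cold, and mix equal masses totaling no more than about 4 µg/µL. Because the mechanism is inferred from limited expression data, verify co-expression across lobules within each animal and exchange fluorophores to test for brightness effects.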